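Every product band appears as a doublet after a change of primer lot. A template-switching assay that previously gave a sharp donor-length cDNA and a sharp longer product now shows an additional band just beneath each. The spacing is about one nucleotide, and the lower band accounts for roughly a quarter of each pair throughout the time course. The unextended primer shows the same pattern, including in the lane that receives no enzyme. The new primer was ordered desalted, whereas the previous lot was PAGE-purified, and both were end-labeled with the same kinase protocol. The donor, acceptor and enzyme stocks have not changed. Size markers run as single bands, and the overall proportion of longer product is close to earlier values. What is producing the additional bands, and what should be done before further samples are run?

The extra bands almost certainly come from primer that is one nucleotide short in the desalted lot. The doublet is present without enzyme, so it precedes the reaction, and the sharp markers argue against a gel problem. Oligos are synthesized from the 3′ end, so truncated chains lack 5′ residues but still get labeled by kinase and prime normally. Each product inherits the deficit, which explains the constant spacing and proportion. Molecules missing only the 3′ nucleotide would be filled in and give normal-length products.

Before running more samples, reorder the primer PAGE-purified or purify what you have. A quarter is a lot of a single short species, even for a desalted oligo, so ask the supplier for the mass spectrum and a replacement. Check the ordered sequence against the old one too.

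To purify it yourself, run a few nanomoles on a long 15 to 20% urea gel, loading lightly enough to resolve the pair. Locate the full-length band by brief UV shadowing and cut toward its upper edge. Elute overnight in 0.3 M sodium acetate with 1 mM EDTA, ethanol precipitate, and measure the concentration again before annealing. If you only need enough for a few assays, purifying the labeled primer is easier because trace amounts resolve better.

Then label the purified primer and run it beside the desalted lot and any remaining old lot, each with and without a complete reaction. Single primer and product bands clear you to continue. In the unlikely event that the old lot now gives a doublet too, replace the labeling reagents and water, since nuclease contamination would become the suspect.

Your existing time courses should still be usable. Both primer species appear to behave alike, so sum each doublet consistently when calculating the fraction of longer product. Repeat only experiments that depend on exact lengths, such as counting nontemplated additions, where the offset would confuse the assignments.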